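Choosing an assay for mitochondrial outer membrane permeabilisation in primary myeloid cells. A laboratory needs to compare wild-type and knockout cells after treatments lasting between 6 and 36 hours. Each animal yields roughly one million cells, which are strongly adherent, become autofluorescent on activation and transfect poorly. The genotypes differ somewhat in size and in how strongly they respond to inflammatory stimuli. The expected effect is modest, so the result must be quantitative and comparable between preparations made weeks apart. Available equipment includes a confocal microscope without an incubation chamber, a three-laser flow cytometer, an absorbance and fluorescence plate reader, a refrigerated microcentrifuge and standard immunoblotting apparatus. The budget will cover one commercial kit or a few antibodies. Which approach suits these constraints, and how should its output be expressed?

Use flow cytometry to measure cytochrome c retention after selective plasma membrane permeabilisation. It needs few cells and scores each individually, so it tolerates size differences better than bulk immunoblotting or ELISA. Retention is also safer than a cytosolic readout over these long treatments, because released cytochrome c can be degraded or, in cells such as microglia, may be shed in microvesicles to an extent that differs between genotypes. Spend the budget on anti-cytochrome c (clone 6H2.B4) conjugated to Alexa Fluor 647, where autofluorescence is low, and a fixable viability dye.

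Plate about 100,000 cells per condition on non-tissue-culture plastic, lift with cold EDTA and include floating cells. Stain for viability, wash, then permeabilise on ice for five minutes with digitonin in a KCl-based buffer, titrating around 50 µg/mL in both genotypes. Wash out released cytochrome c, fix in 4% formaldehyde and stain in saponin buffer.

Express the result as the percentage of cytochrome c-low single cells, with each animal's vehicle value subtracted, and report dead cells separately. Set gates for each genotype and activation state using fluorescence-minus-one and complete-release controls, such as alamethicin. Raw intensity would confound release with mitochondrial content and instrument drift. Run both genotypes together each time, and analyse animals as replicates, with preparation as a blocking factor.

If cells disintegrate at later times, add 10 to 20 µM Q-VD-OPh, checking that it does not provoke necroptosis. If lifting damages them, fix on coverslips and score cytochrome c loss from TOM20-stained mitochondria by confocal microscopy, blinded.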